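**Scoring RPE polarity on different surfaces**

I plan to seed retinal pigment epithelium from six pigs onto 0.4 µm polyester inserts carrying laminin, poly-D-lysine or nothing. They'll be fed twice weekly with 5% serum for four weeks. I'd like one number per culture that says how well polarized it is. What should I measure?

**Best answer**

Your variable is also part of the path to the lower chamber. When paths differ between groups, the amount recovered at the far end can be a poor guide to the amount released.

So be wary of the popular basal:apical VEGF ratio. Over four hours it can look flat or reversed in polarized cells on your two coatings, handing bare inserts an unearned win. Possibly coatings hold back basal VEGF, or the interval is too brief for apical clearance, but the cause isn't established.

Measure the distribution of BEST1, a basolateral membrane protein. Stain 10 µm frozen cross-sections, image at about 63×, and calculate (basolateral intensity/area) ÷ (apical intensity/area). Anything above one is correctly oriented. Rank by the mean across pigs, treat gaps within donor scatter as ties, and don't let VEGF alone overturn the order.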